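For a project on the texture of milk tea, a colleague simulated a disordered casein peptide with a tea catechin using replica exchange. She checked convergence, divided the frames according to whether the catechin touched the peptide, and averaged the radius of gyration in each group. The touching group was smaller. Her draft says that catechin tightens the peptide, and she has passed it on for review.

Using untouched frames as the control is routine, but they can be around 1 Å larger than a catechin-free simulation even after convergence checks, enough to create the entire effect. Whether casein behaves this way needs testing. She should simulate the peptide alone with identical force field, box and temperature ladder for a similar duration, then compare both groups with it using blocking errors. If helices form, she should also compare compact helical populations, which can rise at constant mean size. Meanwhile, the draft can claim only that the groups differ.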